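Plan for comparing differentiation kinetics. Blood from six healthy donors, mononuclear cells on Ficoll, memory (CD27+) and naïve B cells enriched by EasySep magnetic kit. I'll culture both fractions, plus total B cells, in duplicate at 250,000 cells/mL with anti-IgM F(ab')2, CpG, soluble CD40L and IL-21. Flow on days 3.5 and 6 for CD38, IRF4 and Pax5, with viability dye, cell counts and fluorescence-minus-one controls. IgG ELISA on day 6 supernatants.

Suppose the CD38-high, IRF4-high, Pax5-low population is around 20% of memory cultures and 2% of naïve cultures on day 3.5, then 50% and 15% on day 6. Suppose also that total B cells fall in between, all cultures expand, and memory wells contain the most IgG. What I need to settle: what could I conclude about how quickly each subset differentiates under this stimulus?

If I follow a memory cell through this, it spends a few hours being spun and magnetically sorted, then meets receptor crosslinking, CpG, CD40L and IL-21 together. It is already primed to respond, so a few divisions and an IRF4 rise by day 3.5 are plausible. A naïve cell gets the same signals but must first raise TLR9 and usually needs more divisions.

Could I be counting cells that arrived already differentiated? Blood plasmablasts are CD27-positive and could follow the memory fraction. But in healthy donors they would make up roughly a few percent of it at most, and they divide little and survive poorly in culture. To explain 20% and then 50% of an expanding population, they would have to multiply enormously. I can dismiss that, and a day 0 stain would document it.

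I also wonder about stray memory cells in the naïve wells. A few percent could supply some of that early 2%, and some of the later 15%, but this would narrow the gap I see. Selective death is a poor explanation too, since the cultures expand and counts let me compare absolute numbers.

I would conclude that memory B cells generate plasmablast or plasma cell phenotype cells sooner, and in greater proportion through day 6, while naïve cells respond later. Intermediate total B cells fit that. Higher IgG agrees, although it also reflects prior class switching. Two time points won't give me a per-cell rate or tell me whether naïve cells eventually catch up.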